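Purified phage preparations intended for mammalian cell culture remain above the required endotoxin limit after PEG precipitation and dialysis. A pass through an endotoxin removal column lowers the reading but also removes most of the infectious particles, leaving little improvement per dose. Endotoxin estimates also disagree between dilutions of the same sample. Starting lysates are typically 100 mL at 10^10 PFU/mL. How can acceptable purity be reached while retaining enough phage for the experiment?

I would replace PEG and the column with caesium chloride banding, but fix the assay first. Disagreement between dilutions suggests interference or endotoxin aggregation, so you don't yet know how far off you are.

1. Calculate the target per dose. You start with 10^12 PFU, so 10% recovery supplies a thousand doses of 10^8. For example, a limit of 0.1 EU/mL at 10^8 PFU/mL requires no more than 1 EU per 10^9 PFU.

2. Assay well-mixed tenfold dilutions in endotoxin-free water, each with and without a spike. Trust only in-range dilutions that agree and recover 50 to 200% of the spike. Include a buffer blank, and use recombinant factor C or a glucan blocker, because cellulose membranes can cause false LAL signals.

3. Harvest promptly after lysis to limit debris, treat with nuclease, centrifuge and filter. Concentrate and wash by 100 kDa ultrafiltration without letting the membrane dry. Like PEG and dialysis, this retains endotoxin aggregates, so you still need a separation step.

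4. Band on CsCl steps of about 1.3, 1.5 and 1.7 g/mL at roughly 100,000 g for two to three hours, adding an equilibrium gradient if needed. Test an aliquot first, since some phages lose infectivity in CsCl.

5. Dialyse stepwise, to avoid osmotic shock, into endotoxin-free buffered saline with about 10 mM magnesium. Use pyrogen-free consumables, and track total PFU and EU per PFU at each stage.

Without an ultracentrifuge, try 1-octanol extraction followed by dialysis against 25% ethanol and then saline. It is unsuitable for lipid-containing phages, and residual octanol interferes with the assay. Anion exchange on a monolith is better for repeated production, but needs optimising for each phage.

If you remain just above the limit, retry the column on a small aliquot at around 0.3 to 0.4 M NaCl, if the resin permits, to reduce phage binding. Include an identically processed phage-free host lysate in the cell experiment to reveal effects of remaining contaminants.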